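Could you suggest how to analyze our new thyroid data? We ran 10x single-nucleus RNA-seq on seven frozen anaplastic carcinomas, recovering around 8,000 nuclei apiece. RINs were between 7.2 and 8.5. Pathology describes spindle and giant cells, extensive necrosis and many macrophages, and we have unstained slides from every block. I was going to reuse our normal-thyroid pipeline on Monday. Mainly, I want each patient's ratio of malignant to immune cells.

Change that pipeline's mitochondrial limit first. Death within these tumors can leave many malignant nuclei with mitochondria-rich profiles, so the usual 5% could discard most of a sample and distort your ratios. Allow up to about 50% (100 × mitochondrial UMIs / total UMIs). Cluster, then subcluster the high-mitochondrial group and identify its members by markers and inferred copy number. Stain your slides for cleaved caspase-3 to see whether death preceded isolation. Keep supported populations and drop low-complexity ones lacking a lineage. The ceiling is provisional, so compute your ratios with and without that group.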